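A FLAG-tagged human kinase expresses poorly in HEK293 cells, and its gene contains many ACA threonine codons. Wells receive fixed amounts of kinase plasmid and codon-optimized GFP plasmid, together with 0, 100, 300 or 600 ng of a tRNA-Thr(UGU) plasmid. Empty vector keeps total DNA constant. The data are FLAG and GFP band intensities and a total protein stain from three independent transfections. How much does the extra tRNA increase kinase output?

Start with what produces a band. At tRNA dose d, its intensity depends on the material loaded, L(d), the plasmid delivered, D(d), and the output per delivered plasmid. Call that output k(d) for the kinase and g(d) for GFP, both scaled to 1 at zero dose. Apart from detection constants, the signals are:

T(d) = L(d) × D(d) × k(d)

G(d) = L(d) × D(d) × g(d)

Dividing T by G removes loading and delivery, but leaves k(d)/g(d). This equals the kinase response only if GFP ignores the tRNA.

Decoding rules suggest that it should, because nearly all its threonine codons end in C. Nevertheless, extra tRNA-Thr(UGU) raises optimized GFP in HEK293 cells, where threonine tRNAs are scarce. Reading of C-ending codons by a modified wobble uridine is a possible but unproven explanation. If k were 4 and g were 2, the ratio would report half the true fold change. If they were equal, it would report no effect.

The denominator must therefore be independent of the tRNA, which leads to this procedure.

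1. Check tRNA scarcity from measured abundance, since gene counts predict it poorly. Treat every threonine codon in both genes as potentially responsive.
2. Titrate one tRNA at a time to avoid competition between tRNA genes. Add a GFP series without kinase and a series with an unrelated tRNA.
3. Take L from the total protein stain and calculate [T(d)/L(d)] / [T(0)/L(0)]. This equals k(d) × D(d)/D(0).
4. Average independent transfections to reduce random variation in the remaining delivery term. Measure plasmid uptake if it might vary with dose.
5. Repeat the calculation for GFP and report it as a second result. It qualifies as a normalizer only if it stays flat.
6. Measure both mRNAs against an endogenous reference and calculate protein per mRNA to help interpret any gain.

The evidence covers one tRNA in one cell line, so g(d) needs measuring in each new system.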